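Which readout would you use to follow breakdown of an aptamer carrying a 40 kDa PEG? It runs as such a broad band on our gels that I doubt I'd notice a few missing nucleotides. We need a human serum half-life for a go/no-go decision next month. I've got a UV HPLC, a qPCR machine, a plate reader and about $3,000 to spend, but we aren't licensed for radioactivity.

I'd use a plate assay that captures the aptamer on its target and detects it with an anti-PEG antibody. That gives you the half-life of conjugate that still binds, which is what matters for your decision. HPLC of the intact conjugate will struggle with small deletions because the PEG dominates, and qPCR can count trimmed molecules as intact.

1. Order at least three single-donor human sera that haven't been heat-inactivated, target protein, an anti-PEG antibody and HRP detection reagents. Allow roughly $1,800 to $2,300, depending on the protein. Keep the sera separate, since half-lives can differ more than tenfold between them. With the remainder, order a clinically validated benchmark with similar chemistry, such as pegaptanib's unPEGylated oligonucleotide.

2. Coat wells at 1 to 2 µg/mL target, block with BSA, and try standards from 10 pM to 100 nM in binding buffer with matched serum. Leave out Tween, which interferes with many anti-PEG antibodies.

3. Check that spike recovery is within 80 to 120%, and that serum alone and nuclease-digested conjugate read as blank.

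4. For each donor, incubate 1 µM aptamer in at least 90% serum at 37 °C, in triplicate, alongside a buffer control. Snap-freeze aliquots at 0, 5, 15 and 30 minutes, then 1, 4, 8, 24, 48 and 72 hours.

5. Thaw on ice, dilute at least 100-fold into the standard range, and assay everything together. Fit an exponential decay for each serum, or report a half-life above 72 hours if more than half remains.

Run the benchmark and, if you have it, your unPEGylated aptamer through the same time courses on a 15 to 20% urea gel stained with SYBR Gold, after proteinase K treatment. That compares like with like and will reveal small deletions, although both may degrade faster without PEG. An unmodified oligo proves the sera are active but degrades too quickly to rank them.

If the target is too expensive or coats badly, use a hybridization sandwich with capture and detection probes against opposite ends. It catches internal cuts but can miss slight trimming, so choose a hybridization-ligation assay if you must show that a free 3′ end is intact.

Agree on the passing rule beforehand. A fixed cutoff could pass or fail the same molecule depending on the serum. As a working rule, proceed if yours at least matches the benchmark in the most active serum and the conjugate lasts long enough for its intended use in the others. Repeat close calls.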